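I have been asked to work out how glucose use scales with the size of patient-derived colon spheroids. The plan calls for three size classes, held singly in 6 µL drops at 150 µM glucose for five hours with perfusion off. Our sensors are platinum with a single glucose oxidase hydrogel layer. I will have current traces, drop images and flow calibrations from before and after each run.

A quick conversion would make these spheroids look less hungry than they are. Hydrogen peroxide from the sensor lingers in a still drop and adds current, while evaporation pushes the reading higher again.

Above all, I need empty drops and enzyme-free coated electrodes in every run to show how large that extra signal is. If it is substantial, I'll try giving peroxide its own term.

The images give me V(t) = V0 − E·t. With background removed from current I, I'll fit I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t), rejecting complex exponents. I'll pencil in the faster rate as glucose depletion, k, and a peroxide-only drop may help me recognize clearance, kP. If the coating captures half its peroxide, the tissue constant is kS ≈ k − S/(F·V0), with calibration slope S and Faraday's constant F. Uptake is then kS·C0·V0·exp(−k·t), where C0 is starting glucose.

Bigger spheroids pull the current down faster, most likely by consuming more glucose, although slow diffusion or cells destroying peroxide could contribute. I'll harvest spare drops from each size class at three times and let a glucose assay settle any conflict.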